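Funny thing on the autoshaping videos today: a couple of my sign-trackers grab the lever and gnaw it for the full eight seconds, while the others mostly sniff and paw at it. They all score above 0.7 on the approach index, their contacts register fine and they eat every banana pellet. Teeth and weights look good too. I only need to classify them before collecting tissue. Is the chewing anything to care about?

No, the chewing is normal sign-tracking. Rats often treat a lever that predicts food as though it were the food, so grasping, licking and gnawing all belong to the same repertoire as sniffing and pawing, and individuals settle into their own styles. With contacts registering, pellets eaten, and teeth and weights fine, you have already covered the things that could have made it a nuisance.

Classify them all as sign-trackers. Scores above 0.7 are comfortably past the usual 0.5 cutoff, and averaging the last two sessions is a common way to make the final call. I wouldn't exclude the gnawers or make them a separate group. A rat that holds the lever down can log fewer deflections than one that taps at it, so just avoid reading small differences in score as a ranking of motivation.

Go ahead with the tissue collection as planned, keeping the interval from the last session consistent across animals. Save one of those clips, too, because it will show an audience what sign-tracking is better than any graph.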